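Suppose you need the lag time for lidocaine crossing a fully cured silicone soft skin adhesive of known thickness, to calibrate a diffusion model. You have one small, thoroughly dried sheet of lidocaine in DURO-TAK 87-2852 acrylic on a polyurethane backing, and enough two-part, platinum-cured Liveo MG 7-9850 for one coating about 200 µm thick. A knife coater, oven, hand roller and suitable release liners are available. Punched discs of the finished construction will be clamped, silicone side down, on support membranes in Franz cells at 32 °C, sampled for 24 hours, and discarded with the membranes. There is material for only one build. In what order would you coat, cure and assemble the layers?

The lidocaine starts in the dried acrylic, and a lag time only means what your model assumes if the silicone is empty when the clock starts. So what matters is when the drug first gets a chance to move.

Coating liquid silicone onto the acrylic would give it that chance immediately. Its tertiary amine could inhibit the platinum catalyst, and the oven would drive drug into the layer. Curing the silicone separately avoids both problems. Residual solvent is little concern in a thoroughly dried sheet, and two tacky surfaces should bond under a hand roller.

Lamination, however, also starts diffusion, even at room temperature. For 200 µm, an assumed diffusivity between a ten-millionth and a hundred-millionth of a square centimeter per second gives a lag of roughly ten minutes to two hours. An overnight rest, or even a leisurely punching session, could therefore preload the silicone. You would get smooth curves with a misleadingly short lag, and nothing left to repeat them with.

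Some drug may enter the polyurethane, but that mainly changes donor strength. Downstream, a thin, wetted, low-binding porous support should add little delay, and a stirred sink should keep drug from returning. Discarding the discs is acceptable because the lag comes from the receptor samples.

I would knife-coat the silicone onto a compatible release liner, cure it fully alone, cool it and measure its thickness. Then punch silicone and acrylic discs separately, transfer the silicone discs onto their supports, and bring everything to 32 °C with the cells ready. One cell at a time, remove the remaining liners, gently roll the acrylic onto the silicone and clamp immediately. Record first contact as time zero for each cell, and sample every few minutes initially so that a short lag is resolved. I'm confident about this order, although the lag itself could fall outside my rough estimate.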